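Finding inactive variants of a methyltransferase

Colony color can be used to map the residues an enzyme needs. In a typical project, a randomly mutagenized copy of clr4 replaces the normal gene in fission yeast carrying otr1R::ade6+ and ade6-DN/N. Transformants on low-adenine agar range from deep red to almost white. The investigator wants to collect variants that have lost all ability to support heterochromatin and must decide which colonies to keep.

Let a known null define the color of an inactive enzyme. That color depends on the endogenous ade6 allele. Cells lacking clr4 are faint pink to nearly white with ade6-m210, but distinctly pink with ade6-DN/N, despite having no H3K9 methylation. Taking the whitest transformants here would therefore pass over true nulls. Extra whiteness may reflect a second change affecting chaperones, transcription or pigment production.

1. Confirm the endogenous allele. Plate the parent and a clr4∆ strain, both carrying the reporter and ade6-DN/N, on the screening medium for four days at 30 °C.

2. Collect the pink transformants that match clr4∆. This choice matters most, since later tests cannot recover a discarded colony. Leave the reds, and store near-whites separately only if other regulators interest you.

3. Restreak beside both controls. Give lower priority to isolates that are markedly slow or temperature-sensitive on rich medium, as chaperone mutants are. Do not rank by growth without adenine, where chaperone mutants outgrow the null.

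4. Measure tlh or cenH RNA by RT-qPCR. These transcripts rise strongly when Clr4 function is lost but stay largely silent in RNAi and chaperone mutants. For any white isolate you kept, also measure reporter RNA, because a colony unable to make pigment can still have a silent reporter.

5. Perform H3K9me2 ChIP at native dg repeats and tlh, relative to act1. A null falls to background at both. An incidental RNAi mutant keeps roughly a third to a half of the dg signal and retains the mark at tlh. ChIP at the reporter cannot separate them, since both lose the mark there.

The color evidence is qualitative, and results differ among laboratories. Check the shades with your own controls, and repeat that check for any new allele, reporter site or medium. Color only enriches for nulls, and the proportion of true hits is unknown.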